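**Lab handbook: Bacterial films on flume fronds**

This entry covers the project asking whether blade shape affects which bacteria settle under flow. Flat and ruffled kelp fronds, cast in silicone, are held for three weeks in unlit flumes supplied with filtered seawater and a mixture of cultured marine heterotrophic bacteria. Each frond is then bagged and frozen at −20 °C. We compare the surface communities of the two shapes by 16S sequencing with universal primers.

The usual first choice is to swab the surface and extract with a bead-beating kit, and that is correct for these fronds.

On real seaweed, rubbing damages host cells and releases chloroplast DNA, which universal primers amplify. Bead kits can carry over more of it, and kelp alginate can inhibit PCR. Such tissue is a reason to use a detergent–enzyme wash, a slow clearing spin and bead-free extraction of the pelleted bacteria. Our fronds are silicone, so they have no host cells or kelp alginate, and the dark flumes do not support an algal film.

1. Thaw each frond in its bag and keep any meltwater with that sample, because it may contain detached cells.
2. Mark the same area at the same position on every frond, so that sampling location is not confused with shape.
3. Rub the area firmly with a moist sterile swab for a fixed time, rotating as you go. Pressure helps lift the film, and there is no tissue to injure.
4. Extract the swab with PowerSoil according to the manufacturer's instructions, including bead beating, which opens bacteria with tough walls. Mix both shapes within each batch to avoid confounding.
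5. Process an unused swab, an unexposed cast and a reagent blank alongside the samples. Thin films yield little DNA, which makes contaminants more prominent.
6. Amplify a few extracts undiluted and diluted tenfold. If only the dilutions work, clean up the DNA before continuing.
7. Sequence samples and controls at the usual depth. No allowance for host chloroplast reads is needed.
8. Compare the shapes while accounting for flume, because fronds sharing water are not independent.

Revisit the collection method if real kelp is ever added to the experiment.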